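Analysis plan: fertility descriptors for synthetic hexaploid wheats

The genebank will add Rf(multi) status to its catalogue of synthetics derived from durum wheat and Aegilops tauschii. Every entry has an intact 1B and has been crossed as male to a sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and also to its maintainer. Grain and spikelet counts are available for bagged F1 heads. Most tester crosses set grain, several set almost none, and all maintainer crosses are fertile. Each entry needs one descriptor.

A single functional copy of Rf(multi) can give near-zero seed set in an F1 and ordinary seed set in the first backcross. Low F1 counts will therefore be coded "pending". Fertile maintainer crosses will not alter that code, because they implicate the cytoplasm without identifying the chromosome responsible.

Each pending F1 will be used as female with the 1RS.1BL maintainer. We will sow twice as many progeny as we need and retain the 1B + 1RS.1BL plants by genotyping. A known single-dose restorer, the sterile tester and wheat-cytoplasm controls will share their bench.

The outcome for each plant will be grains divided by spikelets on bagged heads. The benchmark will be the single-dose control, expected near 2, or about two thirds of full fertility. Entries whose carriers are comparable will be catalogued as "restoring", whatever their F1 value. "Nonrestoring" will require sterility through additional backcrosses and with a second tester.

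Recovery is expected, but the supporting evidence is sparse and may not extend to synthetics. We will check by reporting both generations side by side.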